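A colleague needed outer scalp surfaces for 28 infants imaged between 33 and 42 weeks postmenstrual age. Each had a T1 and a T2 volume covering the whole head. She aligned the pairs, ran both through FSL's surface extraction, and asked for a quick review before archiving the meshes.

Neonatal protocols routinely collect both contrasts, so both get passed to Betsurf. Yet including T2 can roughly double scalp error, in term and preterm babies alike. She should redo the surfaces by thresholding T1, maximising w0 × w1 × (m0 − m1)² over the two classes' voxel fractions (w) and mean intensities (m), then filling in three planes. T1-only Betsurf tends to match this on average, with worse extremes. Since the evidence is narrow, she should check 95th-percentile and maximum distances from hand tracings, readmitting T2 only if it clearly helps.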